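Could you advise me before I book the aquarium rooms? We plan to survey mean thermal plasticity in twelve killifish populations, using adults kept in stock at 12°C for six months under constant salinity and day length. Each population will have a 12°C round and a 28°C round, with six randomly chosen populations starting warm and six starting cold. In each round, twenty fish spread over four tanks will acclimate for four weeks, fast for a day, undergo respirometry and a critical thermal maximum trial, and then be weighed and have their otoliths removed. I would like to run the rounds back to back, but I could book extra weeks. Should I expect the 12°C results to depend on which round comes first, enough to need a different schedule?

Why might I expect order to matter? In a crossover experiment, animals that have been at 28°C may retain some warm acclimation when tested cold, and a critical thermal maximum trial can itself leave heat hardening or injury. The usual remedy is a recovery interval between rounds.

Does that apply to these fish? It requires the same individuals to be tested twice, and removing otoliths is terminal. Each round must therefore use new fish from the 12°C stock. A fish tested cold in the second round will never have been through the 28°C treatment or an earlier trial, so it has nothing to recover from.

Could waiting longer in stock change the result? Second-round fish will be about a month older, but they are adults that have already spent six months at 12°C under constant salinity and day length. I would expect little further acclimation. Some internal seasonal drift is possible, but with six populations randomly assigned to each order, a shared difference between rounds cancels from the mean plasticity you want to estimate. It would matter more for ranking individual populations.

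Could the tanks carry something over instead? Their water can be brought to the new temperature quickly compared with the four-week acclimation. Biofilters slow down when cooled, but so do feeding and ammonia output, so I see a matter for ordinary husbandry there and no reason for empty weeks.

Is four weeks long enough for the cold group, given that cold acclimation can be slow? Those fish are simply staying at their long-term temperature. Only the warm group has to adjust, and it gets the same four weeks in either order.

So what would I book? I would run the rounds back to back, as you propose. I expect no meaningful dependence of the 12°C results on which round comes first, and I am confident enough of that to leave the extra weeks unbooked.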